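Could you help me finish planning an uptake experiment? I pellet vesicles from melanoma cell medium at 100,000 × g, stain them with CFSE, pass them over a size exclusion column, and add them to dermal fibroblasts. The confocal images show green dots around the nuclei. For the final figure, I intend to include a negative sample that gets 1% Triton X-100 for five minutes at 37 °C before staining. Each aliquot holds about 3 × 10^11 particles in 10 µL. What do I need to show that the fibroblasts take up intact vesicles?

Plan for the possibility that your Triton sample will be about as bright as the untreated one, with similar dots. CFSE reacts with protein amines and the column sorts by size, so surviving vesicles and protein aggregates can both reach your cells carrying dye. Most of your effort should go into finding out what that sample contains.

First, check the detergent supply. For 100 nm vesicles in 1% Triton, the number of detergent molecules per lipid is roughly 10^11 × volume in µL / particle count. Yours is about three, which may be marginal. Pilot 100 µL, giving about thirty, and try longer incubations.

Second, and most important, examine treated and untreated column eluates by particle counting, fluorescence, and electron microscopy. Remaining bilayers mean that lysis was incomplete. Fluorescent particles without bilayers suggest aggregates, either pelleted with the vesicles or formed after lysis, and justify adding a density gradient.

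Third, include buffer for autofluorescence, dye alone for carryover, and identically processed unconditioned medium for serum particles. All three can be dark while aggregates from the melanoma cells light up your fibroblasts.

Fourth, start both arms with equal material and dose equal eluate volumes. Matching particle counts afterward would cancel the loss you want to measure. Dilute the untreated eluate in steps to confirm that you could see a substantial drop.

Fifth, measure fluorescent area above a threshold set from the blanks, excluding large autofluorescent debris. Calculate the residual as 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations.

A low residual supports a detergent-sensitive source. A high one leaves vesicle uptake possible but unproven, so write "cell-associated CFSE-labeled material" until you know the cause. Direct evidence for this problem comes from one tumor vesicle source, and these precautions are not validated fixes, so let your own eluates guide you.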